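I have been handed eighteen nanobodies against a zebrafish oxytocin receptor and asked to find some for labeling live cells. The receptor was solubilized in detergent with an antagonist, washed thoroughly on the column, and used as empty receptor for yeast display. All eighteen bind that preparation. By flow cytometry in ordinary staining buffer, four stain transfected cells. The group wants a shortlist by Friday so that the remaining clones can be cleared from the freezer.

I can't discard fourteen clones on that stain. A nanobody that reaches into the pocket may grip receptor and drug together, and barely bind without the drug. Washing the column doesn't exclude this. Some antagonist may have lingered, or detergent may change the empty receptor's shape, though neither explanation is established.

Above all, I need the very antagonist used in purification, since even a close analog could fail. I'll restain all eighteen with that compound, vehicle, an agonist, and two dissimilar antagonists, each separately.

The cells get 10 µM ligand for 30 minutes at 4°C, then an equal volume of nanobody for an hour at 250 nM final. That leaves 5 µM ligand, so I'll check that L/(L + Kd) is about 0.99 using affinities for the fish receptor, and add more if necessary. Ligand must stay in the washes, secondary stain, and acquisition buffer.

After gating on the receptor's surface tag, I'll keep anything fivefold above ligand-matched, receptor-negative cells in any condition, noting which clones need a drug. Those that never stain remain unassigned until I try permeabilized cells.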